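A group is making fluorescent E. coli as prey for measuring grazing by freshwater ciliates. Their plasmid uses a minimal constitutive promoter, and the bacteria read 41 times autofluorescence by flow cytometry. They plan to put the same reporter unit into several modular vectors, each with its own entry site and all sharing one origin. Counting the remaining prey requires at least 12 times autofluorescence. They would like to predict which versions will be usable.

Preserve the junction directly upstream of the promoter, or treat expression in each new vector as unknown until measured. The reason, and the rest of the procedure, follow from how the signal is produced.

A cell's fluorescence is background, A, plus reporter signal, S. Its relative brightness is B = (A + S)/A, so S = (B - 1)A. The signal depends on transcription, which depends on polymerase contacts extending upstream of the -35 box. A minimal promoter leaves the four-base assembly scar in that region, where a change can alter output more than tenfold. Identical parts thus need not give identical S, and translational insulators act too late to compensate.

If expression falls f-fold while background stays fixed, the new brightness is (A + S/f)/A = 1 + (B - 1)/f. Allowing f = 10 for an unmeasured combination gives 1 + 40/10 = 5. This is below 12, so no version can yet be promised. Junction rankings from another promoter cannot settle the question, because they do not transfer.

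If the junction must change, the scar can be moved away with a spacer. But the spacer then becomes the DNA that polymerase touches, and designing it to look neutral does not reliably control its effect. It must be selected by measurement.

Measure the reporter behind every planned junction and start from the worst, where rescue is most needed. Insert 36 random bases between scar and promoter using inverse PCR with two 5'-phosphorylated primers, each carrying 18 degenerate bases. Digest with DpnI and blunt-ligate. Read about two 96-well plates of clones by cytometry. Since the aim is to restore S, choose geometric means that match the original strain, then retest and sequence. If none match, change the promoter or ribosome binding site.

Finally, transfer spacer and promoter as one part and confirm that brightness holds across junctions. Contacts can extend past 36 bases, and few promoters have been examined, so verify every final plasmid before the grazing assays.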